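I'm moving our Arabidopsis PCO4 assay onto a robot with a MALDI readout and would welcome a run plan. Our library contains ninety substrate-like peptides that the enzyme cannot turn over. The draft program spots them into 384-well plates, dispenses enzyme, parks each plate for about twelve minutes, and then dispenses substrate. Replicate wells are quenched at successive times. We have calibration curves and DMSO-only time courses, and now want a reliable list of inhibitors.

Your draft could produce a hit list that omits inhibitors and reports some as activators. While the plate is parked, PCO4 is alone with substrate mimics, which can increase its subsequent rate several-fold. Consistent DMSO wells offer no reassurance, because they lack the peptides that cause the increase.

Swap the two dispensing steps. Add substrate to the spotted peptides, mix, and start the reactions with enzyme. On separate plates, retain the enzyme-first program with a fixed delay. Put DMSO and unrelated-peptide wells on both kinds of plate.

Fit the linear portion of each time course, and divide by the DMSO slope from the same program. Take hits from the enzyme-last plates, where the ratio must be under one by more than the spread of the controls. Titrate those hits with enzyme added last again.

Use the enzyme-first plates to interpret behaviour. A raised ratio suggests priming if it exceeds the unrelated peptide's effect, while a reduced ratio suggests slow inhibition. The evidence for priming rests on mimics of a single substrate, so these plates also check whether it extends to your library.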